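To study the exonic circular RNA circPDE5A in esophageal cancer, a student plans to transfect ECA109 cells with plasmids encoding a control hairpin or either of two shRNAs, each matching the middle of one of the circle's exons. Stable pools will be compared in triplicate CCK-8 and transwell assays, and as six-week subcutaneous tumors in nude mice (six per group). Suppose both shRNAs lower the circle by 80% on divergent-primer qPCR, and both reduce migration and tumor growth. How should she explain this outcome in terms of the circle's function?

I picture one of these hairpins after processing, with its guide loaded into Argonaute and sampling cytoplasmic RNA. It recognizes about 21 nucleotides and cannot tell whether the molecule carrying them is circular. The middle of a circPDE5A exon is also present in linear PDE5A mRNA, because both are spliced from the same gene. Only the back-splice junction is unique to the circle. Each guide will therefore cut both RNAs.

Could the linear loss be too small to matter? That would require PDE5A to be barely expressed or irrelevant in these cells, or both sites to be inaccessible in the mRNA. I have no reason to assume any of that. Guides that remove 80% of the circle will probably remove a broadly similar share of the message. Through weeks of selection and six more in the mouse, existing PDE5A protein will turn over, leaving cells with less capacity to degrade cGMP. Altered cGMP and protein kinase G signalling could plausibly reduce both migration and growth.

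Agreement between two hairpins makes unrelated seed effects unlikely, but it doesn't help here, since both share the same unintended target. Divergent-primer qPCR correctly reports loss of the circle while saying nothing about the linear transcript.

She therefore can't explain this outcome as evidence that circPDE5A promotes tumors. She can say that targeting exons shared by circular and linear PDE5A reduces migration and tumor growth. The circle could be contributing, irrelevant, or even suppressive, with its effect outweighed by loss of the enzyme. Before using mice, I would redesign the hairpins across the back-splice junction and confirm that linear mRNA, measured outside the circularized exons, and PDE5A protein are unchanged. A linear-only knockdown and rescue with an shRNA-resistant circle would then show which product accounts for the phenotype.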